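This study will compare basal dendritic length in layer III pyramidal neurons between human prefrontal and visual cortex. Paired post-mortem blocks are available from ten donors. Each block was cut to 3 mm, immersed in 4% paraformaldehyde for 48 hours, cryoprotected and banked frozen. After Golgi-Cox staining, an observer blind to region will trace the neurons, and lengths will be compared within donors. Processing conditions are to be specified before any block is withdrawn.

The conventional first choice is impregnation at room temperature, and we will adopt it. That choice fails for brain frozen unfixed, which digests itself on warming and is better stained in ice water for about 30 days. Our blocks were fixed in paraformaldehyde before banking, so that process has already been stopped. Cooling offers no established gain here and could leave distal dendrites unfilled, shortening our primary measurement. After confirming adequate filling in a spare piece, we will incubate each donor's paired blocks together, in darkness, on the standard schedule.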